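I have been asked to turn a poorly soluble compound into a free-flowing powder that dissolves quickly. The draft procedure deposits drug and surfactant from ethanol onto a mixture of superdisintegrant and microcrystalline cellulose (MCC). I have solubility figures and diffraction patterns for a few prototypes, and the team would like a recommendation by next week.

I am tempted to pick the most soluble, least crystalline prototype, but that could still be a slow one. All of them were dried with MCC, which can push release above or below that of a dry blend. I need to vary that step.

My starting batch will keep MCC out until the end. Per part of drug, I will use 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil, just enough ethanol to dissolve both, and 2.5 parts croscarmellose. After kneading, a day at 40 °C and sieving to 0.3–0.85 mm, I will stir in enough dry MCC for good flow.

A twofold early gain is plausible, and extra surfactant might never deliver that. Still, the support is limited to ezetimibe in one medium, and other labs' findings point both ways. I will therefore measure ten-minute release in triplicate alongside a dry blend and an identical formula dried with MCC, using the same granule cut. I will recommend whichever wins, with a warning that gains in total exposure could be much smaller.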